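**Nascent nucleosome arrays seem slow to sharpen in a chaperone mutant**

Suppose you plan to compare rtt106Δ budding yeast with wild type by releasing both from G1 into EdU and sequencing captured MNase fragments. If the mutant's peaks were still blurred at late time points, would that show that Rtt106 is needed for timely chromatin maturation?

**Possible cause:** The label could be holding up replication. Qualitative evidence in cac1Δ indicates that a dose suitable for wild type may provoke the checkpoint and severely impair S phase. The same is not established for rtt106Δ, but treating the strains identically cannot exclude it. Chromatin from stressed, delayed cells could look poorly assembled.

**Test:** Before the full time course, set up four releases, with each strain in the presence and absence of your EdU dose. Collect timed samples for flow cytometry of DNA content. Add a blot for Rad53 phosphorylation if available.

**Action:** When the mutant lags equally in both conditions, investigate the strain or the synchronization. When EdU slows either strain or activates its checkpoint, try a lower dose or shorter exposure and repeat the test. Alternatively, transfer both strains to isotope labelling, comparing heavy-light with heavy-heavy DNA from one digest, and allow for about a third of the enrichment. When EdU leaves both unaffected, keep it, and pursue persistent blurring as a chromatin defect.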